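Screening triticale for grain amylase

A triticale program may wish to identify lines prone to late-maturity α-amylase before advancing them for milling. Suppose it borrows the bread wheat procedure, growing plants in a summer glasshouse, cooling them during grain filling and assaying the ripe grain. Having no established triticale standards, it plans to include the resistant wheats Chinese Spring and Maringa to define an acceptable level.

The customary limit lies just above the resistant standards, but these particular standards can themselves make the enzyme after summer cooling. Their reputation comes from uncooled tests, and a limit that rises with them may accept susceptible material. The effect is known in bread wheat at one glasshouse site, and agreement between laboratories is incomplete. That evidence does not establish how triticale responds, but the borrowed wheats need verifying regardless.

For every run, raise some four pots of each standard and of the wheats Hartog, Janz and a susceptible semi-dwarf. Cool half their tillers alongside the triticale and compare the two halves. High readings in uncooled standards call for a search for sprouting, other stress or assay background. A run in which even the cooled susceptible stays low must be repeated.

With the susceptible high, retain standards that remain low and exclude those that clearly rise. In the latter case, try a provisional limit from cooled Hartog and Janz, on condition that both stay close to their uncooled levels.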